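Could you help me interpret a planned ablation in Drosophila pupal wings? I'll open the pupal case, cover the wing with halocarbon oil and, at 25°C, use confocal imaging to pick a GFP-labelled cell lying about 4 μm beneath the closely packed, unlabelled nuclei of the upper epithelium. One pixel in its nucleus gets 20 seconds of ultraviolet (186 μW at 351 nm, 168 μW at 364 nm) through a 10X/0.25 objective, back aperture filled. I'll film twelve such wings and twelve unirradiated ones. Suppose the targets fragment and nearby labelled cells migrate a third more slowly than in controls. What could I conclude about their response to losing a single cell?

Let's draw the beam first, because it has to cross the upper epithelium to reach our target. We deliver 354 μW for 20 seconds, or about 7 mJ. To spare the overlying cells, we need that light to be spread much more thinly at their level than at the focus.

With a high-aperture objective, 4 μm would buy us considerable spreading. At NA 0.25, however, our focus is a column roughly 0.7 μm wide and 14 μm long in tissue. The epithelial nuclei sit inside it, receiving roughly 80% of the peak intensity, and absorption on the way down only narrows the difference. Because they are closely packed, we can't count on aiming between them. They would have to tolerate almost the same exposure that fragments our target, and we have no reason to expect that. We will probably kill or badly injure one or a few, and since they are unlabelled, our GFP movies won't show it.

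Could so small an injury slow migration by a third? Plausibly, yes. Dying epithelial cells can trigger calcium and stress signalling, contraction of their neighbours and haemocyte recruitment, all within micrometres of the cells we are tracking. Our unirradiated wings match the dissection, oil and imaging, but have none of this damage.

So we could conclude that a local ultraviolet lesion, including the target and probably the epithelium above it, slows nearby cells. We couldn't attribute that to losing a single cell. To separate the two, we should give the same exposure at the same depth just beside a labelled cell, sparing it, and follow epithelial damage with a red nuclear marker or death reporter. Similar slowing would implicate the collateral injury, while normal migration would support a role for the target. For true single-cell removal, we should move to a high-NA objective, ideally with two-photon ablation, retitrate the dose and confirm that the epithelium survives.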